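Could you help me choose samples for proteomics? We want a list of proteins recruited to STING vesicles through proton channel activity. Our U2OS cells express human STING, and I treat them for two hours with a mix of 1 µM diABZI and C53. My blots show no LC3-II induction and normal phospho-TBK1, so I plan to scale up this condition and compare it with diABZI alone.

Change the dosing first, or your list could reflect STING's location. Given with agonist, C53 traps STING in pre-Golgi puncta that still activate TBK1, so your blots do not isolate the channel.

Give diABZI alone, then add C53 when STING's overlap with GM130 peaks, before LC3 puncta form. Expect this at about 60 minutes. Harvest two hours after stimulation. Before scaling up, confirm by confocal imaging that STING enters and leaves the Golgi. Reports of trapping differ between labs, so image your original condition too.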